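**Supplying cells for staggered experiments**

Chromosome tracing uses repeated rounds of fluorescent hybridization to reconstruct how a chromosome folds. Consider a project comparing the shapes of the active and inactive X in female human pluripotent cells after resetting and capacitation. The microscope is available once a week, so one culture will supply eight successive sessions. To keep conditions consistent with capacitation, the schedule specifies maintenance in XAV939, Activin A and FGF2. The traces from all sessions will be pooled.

The telling detail is that the last samples will have spent nearly two months in this medium, known as XAF. That is long enough for XIST expression to disappear despite continuous Wnt inhibition. Pooling would then mix properly inactive chromosomes with eroded ones.

The culture should instead enter E8 as soon as capacitation ends, because XIST lasts longer there. Since prolonged E8 culture also erodes, freeze aliquots at the outset and thaw them for later sessions.

Give each session a companion coverslip stained for H3K27me3 and probed for XIST and XACT. An XIST cloud on an H3K27me3 domain identifies an inactive X. Absence of both, together with biallelic XACT, identifies erosion. XACT cannot settle the matter alone, as it sometimes remains on after inactivation. Compare each session with a coverslip fixed at the end of capacitation before pooling.

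The reason for the difference between the media is unknown, and its generality is uncertain. Growing part of the starting batch in each and following the eroded fraction will test it locally.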